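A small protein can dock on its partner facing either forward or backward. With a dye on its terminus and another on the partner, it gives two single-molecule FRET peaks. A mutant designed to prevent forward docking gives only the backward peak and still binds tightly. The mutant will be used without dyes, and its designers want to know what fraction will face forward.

**Does the missing peak answer their question?**

No. A dye has different neighbors in each orientation and can destabilize just one, even from a terminus. Together, the dye and a weak mutation can erase a peak. Without dye, the forward fraction could be anywhere from near zero to nearly the wild-type value, and might be the majority.

**Why don't the controls settle it?**

Two wild-type peaks show that both orientations survive labeling, but their proportions may have changed. Backward docking alone can keep binding tight. Counting more molecules only measures the same labeled population more precisely.

**What should they measure?**

They should compare labeled and unlabeled mutant in one assay that needs no fluorescence, such as single-molecule pulling if the orientations differ mechanically. Both forms of wild type belong alongside, but cannot substitute for the mutant, because dye and mutation effects need not add. For each forward fraction f, they calculate the odds f/(1−f). Labeled odds divided by unlabeled odds gives the dye bias. The fraction to report is the unlabeled mutant's.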